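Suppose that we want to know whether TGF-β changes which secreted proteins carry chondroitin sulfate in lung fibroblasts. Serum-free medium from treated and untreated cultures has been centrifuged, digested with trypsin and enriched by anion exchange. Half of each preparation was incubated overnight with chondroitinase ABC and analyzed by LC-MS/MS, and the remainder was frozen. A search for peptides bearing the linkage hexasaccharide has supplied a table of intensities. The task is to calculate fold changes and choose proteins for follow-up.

Treat the frozen halves with a nuclease before the chondroitinase, and search for longer remnants before calculating any fold change. Nucleic acids in medium co-purify with glycosaminoglycans on anion exchange and inhibit the lyase, so octasaccharides can predominate even after a night's digestion. If one condition releases more DNA, its hexasaccharide signal may fall without any change in glycosylation.

Desalt the material and incubate it with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. Keep an aliquot without nuclease. If a pilot digest contains abundant nonsulfated oligosaccharides, compare their fragment spectra with hyaluronan and chondroitin standards. Hyaluronan may compete for the lyase, although this is less certain. To reduce it, add 300 mU of Streptomyces hyaluronidase per 20 µg of glycosaminoglycan hourly for four hours, then incubate overnight. Heat-inactivate, remove the fragments by ultrafiltration, and only then add chondroitinase ABC.

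Search both old and new files for serine additions of 993.2809 + 379.1115n + 79.9568s Da, where n counts extra disaccharides and s counts sulfates. Begin with n from zero to four, allow sialic acid (291.0954 Da), and narrow the list using verified spectra.

To judge completion, sum each remnant size across charge states, adducts and sulfate losses, with and without nuclease. A well-cleaned sample can give roughly nine-tenths hexasaccharide. In negative mode, extract m/z 458.06, which includes singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides are below about 1% of released products and nothing longer remains. These checks matter because the evidence for inhibition is narrow, and its extent in tryptic samples probably varies with nucleic acid load and enzyme dose.

Calculate fold changes once both conditions pass.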